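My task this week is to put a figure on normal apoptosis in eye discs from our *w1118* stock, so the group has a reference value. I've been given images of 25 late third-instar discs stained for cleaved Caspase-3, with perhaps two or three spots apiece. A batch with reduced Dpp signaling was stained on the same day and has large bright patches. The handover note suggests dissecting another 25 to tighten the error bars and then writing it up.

Tighter error bars won't help if the antibody misses the cells I'm supposed to count. Caspase-3 can leave normal eye discs nearly empty while showing provoked death perfectly well. The Dpp batch tells me that the staining worked, but leaves its sensitivity to everyday death unknown.

Those new dissections are better spent on an antibody to cleaved Dcp-1, a fly effector caspase. It can bring out a strip of dying progenitors right in front of the morphogenetic furrow. I shouldn't count on that, since the evidence is slim and some labs get almost nothing with it, for reasons nobody has identified. I need to see what our stock does.

First, I'll divide sibling discs into parallel stains, because two rabbit primaries can't be told apart with our secondary. One set gets Caspase-3 and the other gets Dcp-1 (Cell Signaling, Asp216) at a starting dilution of 1:200. Each gets phalloidin and an induced-death control.

Next, I'll collect confocal stacks, find the furrow in the phalloidin channel and look closely at its anterior side. On each maximum projection I'll draw around the eye field ahead of the furrow. Using the entire disc would swamp a narrow strip.

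Then I'll pick a threshold that captures labeled cells and hold it, like the microscope settings, constant for the series. Each disc's index is the number of Dcp-1-positive pixels inside my outline over the total inside it. That describes labeled area, so I won't call it deaths per hour or use it to rescale the old counts.

If I get signal, I'll drive simultaneous knockdown of *reaper*, *hid* and *grim* with *optix*-GAL4. Specific labeling should drop almost to nothing.

Finally, I'll give the group the marker, location and index. If both stains are nearly empty despite good controls, I'll write that we detected little apoptosis with either under these conditions, which leaves room for unseen death. Until then, the existing counts carry a warning that Caspase-3 may underdetect it.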